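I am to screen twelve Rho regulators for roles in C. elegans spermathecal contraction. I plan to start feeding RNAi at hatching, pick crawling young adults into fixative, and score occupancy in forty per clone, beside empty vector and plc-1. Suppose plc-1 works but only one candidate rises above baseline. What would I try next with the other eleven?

My instinct is to count more worms, but I would still be recording whether the organ was empty without seeing what emptied it. When two things can do a job, breaking one may leave no trace. Silencing one nematode neuron type can spare odour learning although silencing it with others nearly abolishes it, probably because those others cover for it.

What could cover for a feeble spermatheca? My worms will be bending until they die, and body wall contractions might squeeze embryos along. That hasn't been tested directly, but it would make me write off real regulators, even with a bigger sample.

A knockdown can count as normal and still fail most transits when immobilized, so I'll promote the hit and film the eleven, starting with its paralogs. I'll mount young adults on 5% agarose with 0.05 µm polystyrene beads and record first ovulations until exit or for 30 minutes, beside identically mounted controls. I'll take five movies each, and ten or more after any abnormality. Anything I can't film stays listed as unresolved.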